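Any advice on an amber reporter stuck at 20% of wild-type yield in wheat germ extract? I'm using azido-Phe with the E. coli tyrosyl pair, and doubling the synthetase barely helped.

My best bet is that you are short of functional suppressor tRNA, since charged tRNA has to compete with eRF1 at every amber codon. That said, 20% is respectable, so scaling up may be easiest if you just need protein.

Try about 2, 5, 10 and 20 µM tRNA, or an eightfold range of template if you transcribe it in the reaction. Refold purified transcript by heating to 80 °C for two minutes and cooling slowly, adding 5 to 10 mM magnesium at around 60 °C. Count that magnesium in the final mix, as wheat germ has a narrow optimum. Check the tRNA on a denaturing gel too, since degraded or overextended ends prevent charging.

The next suspect is the azido-Phe. Wheat germ mixes usually contain several millimolar DTT, which reduces aryl azides, and light also damages them. Compare fresh stock at 1 and 3 mM in the dark, and lower DTT to 1 mM or less if the extract tolerates it. After that, consider the amber position, because sequence context can change yield severalfold and the substitution itself may reduce reporter activity. Two other surface sites would test this.

To separate these quickly, run the tRNA series with old and fresh amino acid, alongside a no-amino-acid control and wild type with and without all the suppression components. If wild type drops too, part of your gap is general inhibition, so clean up the tRNA and dialyse the synthetase. A blot against an N-terminal tag also helps, provided the truncated product is large enough to see. Mostly truncated protein means termination is winning, whereas plenty of full-length protein with little signal means the site is poorly tolerated.

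Include a reaction lacking only the synthetase too. In tobacco BY-2 lysate, host enzymes appear to load azido-Phe onto this tRNA, which can hide an inactive prep, though wheat germ may differ. If the signal collapses, your enzyme works and probably isn't limiting. If it stays near 20%, the enzyme is adding little, so try a fresh prep.

If nothing moves it, keep the best site and switch to a bilayer or dialysis reaction for more total yield, purifying through a C-terminal tag to leave the truncated product behind.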